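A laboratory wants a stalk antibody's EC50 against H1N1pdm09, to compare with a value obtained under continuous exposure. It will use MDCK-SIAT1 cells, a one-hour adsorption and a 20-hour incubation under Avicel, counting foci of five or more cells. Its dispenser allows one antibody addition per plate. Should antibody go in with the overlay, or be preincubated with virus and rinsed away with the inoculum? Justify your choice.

Model answer: Each schedule covers only part of a process whose final outcome is scored. When that outcome requires repeated multiplication, an inhibitor arriving late can still prevent it, whereas one that leaves early has no hold on the survivors. Knowing the first step that an inhibitor blocks therefore doesn't tell us when it is most needed.

Preincubation lets the antibody act on incoming virions, but each one that escapes can found a full focus. Antibody in the overlay misses that first entry, yet can stop the infection from reaching five cells. It probably does so by binding newly made HA and disrupting the production and spread of progeny. The rinse schedule risks an EC50 about ten times higher, which might be mistaken for a poor antibody preparation.

The laboratory should choose the overlay. Overlay-only dosing can match continuous exposure, though this is an empirical finding for one stalk antibody and cannot be deduced for all. It should add 0.5% Avicel containing the full final concentrations, in about eight threefold steps centred on the reference EC50, and retain the five-cell threshold. Beforehand, it should run both schedules beside continuous exposure by hand, in triplicate. An overlay-only EC50 within replicate variation of the continuous value would justify dropping preincubation.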